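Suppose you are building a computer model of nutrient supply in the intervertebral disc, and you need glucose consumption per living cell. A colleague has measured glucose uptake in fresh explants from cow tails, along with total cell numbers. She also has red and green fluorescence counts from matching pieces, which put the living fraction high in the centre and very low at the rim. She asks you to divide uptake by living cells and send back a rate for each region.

Before dividing, look hard at that denominator. The green comes from Calcein AM, which probably struggles to enter the tightly packed outer annulus, even in little fragments. The red dye, ethidium homodimer-1, still finds the dead cells. So a rim that is nine-tenths alive can appear only a few percent alive, and your rate comes out tens of times too high.

Would a killed sample warn you? No, because it has no living cells to overlook. You need freshly dissected tissue from every region, and it should score above about 85%.

Ask her for new counts. She should give 3–5 mm pieces an hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. Next comes an hour in the dark at 37°C with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, then two washes and immediate imaging. Your living fraction is green over green plus red.

The evidence for this is limited, and digestion might remove dead cells, so have her compare red counts in digested and undigested killed tissue. Then calculate your rates.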